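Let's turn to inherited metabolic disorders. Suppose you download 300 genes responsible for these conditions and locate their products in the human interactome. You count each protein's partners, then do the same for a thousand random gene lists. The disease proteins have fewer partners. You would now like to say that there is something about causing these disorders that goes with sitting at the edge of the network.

Biological functions have network positions of their own, and metabolism tends to be sparsely connected, however systematically you screen. So ask whether non-disease genes doing the same jobs look equally peripheral. Each gene has several jobs, which means you must match whole lists. Draw an equally long non-disease list, count its genes in each process, and sum the squared differences from your disease counts. Swap one gene at random, keep the change if that sum falls, and continue until it stalls. Make a thousand such lists. Only a gap that remains goes beyond those functions.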